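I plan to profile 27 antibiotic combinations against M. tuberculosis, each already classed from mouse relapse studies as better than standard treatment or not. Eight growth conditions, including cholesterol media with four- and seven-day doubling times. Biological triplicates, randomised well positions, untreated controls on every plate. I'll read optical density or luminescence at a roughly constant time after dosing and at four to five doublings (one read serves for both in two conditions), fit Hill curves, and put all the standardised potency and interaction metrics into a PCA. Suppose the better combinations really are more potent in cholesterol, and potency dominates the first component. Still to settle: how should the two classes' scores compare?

The two classes should be displaced along the first component, with the better combinations toward its high-potency end, probably with some overlap. Whether that end is positive or negative is arbitrary, so read the loadings and orient the axis so that higher means more potent. The better class should then have the higher mean score.

Each score is a weighted sum of a combination's standardised metrics. If potency metrics carry most of the weight, and the better combinations are more potent in cholesterol, those measurements move them together in one direction. Correlated potency in other media will strengthen the separation, while variation unrelated to class will blur it. Cancelling it would take an opposing class difference in other heavily weighted conditions, and nothing here suggests one. PCA never sees the relapse labels, so it has no way of forcing a clean split.

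Slow growth in cholesterol deserves a thought, because a fixed-time read covers fewer doublings there and could understate inhibition. However, both classes are read on the same schedule within each medium and against untreated controls, and standardisation removes overall differences in scale between conditions. The read at four to five doublings, roughly 16 to 20 days and 28 to 35 days in the two cholesterol media, also gives slow cultures time to show an effect. Growth rate therefore gives no reason to expect the ordering to disappear or reverse. In the two conditions where one read serves both purposes, entering it once avoids giving it double weight.

For the analysis, plot the first-component scores by class and compare them with a rank-sum test, treating the 27 combinations as the units after averaging replicates. Expect the better-than-standard group to sit on the more potent side, with the cholesterol potency metrics contributing to that shift.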